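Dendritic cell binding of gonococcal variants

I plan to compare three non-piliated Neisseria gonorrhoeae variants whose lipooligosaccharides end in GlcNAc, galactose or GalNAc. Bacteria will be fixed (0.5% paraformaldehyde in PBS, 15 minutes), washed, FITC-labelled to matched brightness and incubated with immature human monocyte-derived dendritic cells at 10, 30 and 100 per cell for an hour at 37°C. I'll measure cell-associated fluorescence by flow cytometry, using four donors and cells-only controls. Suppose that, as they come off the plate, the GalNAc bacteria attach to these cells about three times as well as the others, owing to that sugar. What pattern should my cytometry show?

The threefold advantage belongs to bacteria straight off the plate, whereas your cells will meet fixed ones, so the question is whether the feature responsible survives paraformaldehyde. Formaldehyde reacts mainly with free amino groups and cross-links proteins. Galactose has no amino group, and the nitrogen in GlcNAc and GalNAc is acetylated and essentially unreactive under these conditions. To erase the difference, fixation would have to strip or bury a very abundant outer membrane glycan, and 15 minutes in 0.5% paraformaldehyde should do neither. Any effect on protein adhesins is shared by all three variants. The sugar preference should therefore carry over, and fixation helps by preventing growth and phase variation during the assay.

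You should see the GalNAc variant giving the most cell-associated fluorescence, with the GlcNAc and galactose variants lower and close to each other. All three should rise above the cells-only controls and increase from 10 to 30 to 100 bacteria per cell. This fits the biology, since immature monocyte-derived dendritic cells express MGL, a lectin that recognises terminal GalNAc.

Because brightness is matched, the background-subtracted mean fluorescence of the whole cell population should be roughly three times higher for GalNAc wherever binding is not saturated, most likely at the lower doses. The percentage of positive cells will show a smaller ratio, because a cell counts once however many bacteria it carries. As a rough illustration, if bacteria distribute randomly and the other variants make 20% of cells positive, tripling attachment gives about 50%. At 100 per cell, the percentages may converge near the ceiling while intensity still separates the variants.

Absolute values will differ among your four donors, so compare variants within each donor. The signal will include both attached and ingested bacteria, and you should expect the same ranking each time: GalNAc clearly first, with the other two about level.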